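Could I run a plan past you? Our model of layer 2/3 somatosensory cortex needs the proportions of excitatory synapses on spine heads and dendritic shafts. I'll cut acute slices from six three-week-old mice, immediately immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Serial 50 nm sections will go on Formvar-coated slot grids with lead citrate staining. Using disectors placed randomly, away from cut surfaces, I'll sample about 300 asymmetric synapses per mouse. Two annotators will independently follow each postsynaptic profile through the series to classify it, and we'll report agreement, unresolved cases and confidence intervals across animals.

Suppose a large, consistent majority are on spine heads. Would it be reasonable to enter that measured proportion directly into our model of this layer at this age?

The number going into the model depends on each synapse keeping its living position until it is counted, so I'll start at the blade. Slicing injures dendrites, and slices left to recover can grow extra spines and synapses. That would inflate the spine fraction consistently in every mouse. However, this growth needs time in living tissue, and these slices go straight into fixative. Sampling away from cut surfaces also avoids the worst mechanical damage.

Could spines instead disappear before the fixative reaches them? Chilling and oxygen loss can swell dendrites and draw spines in, making their synapses look like shaft contacts. Aldehydes should enter a slice within minutes, as a rough estimate, which limits that opportunity, and substantial swelling would be evident in the micrographs. Retraction would also lower the spine fraction, so it could not manufacture the majority you describe.

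Next I consider processing and counting. Dehydration shrinks tissue, which distorts density, but it does not move a synapse from shaft to spine. Osmium and lead should show membranes and postsynaptic densities adequately, and asymmetry is a reasonable marker of excitatory contacts by three weeks. Large synapses appear in more sections, but disectors remove that advantage. Thin spine necks could be lost during tracing, or small shafts mistaken for heads, yet serial 50 nm sections on slot grids allow uninterrupted following, and your reported unresolved cases will bound the remaining error.

Finally, I ask whether the counted population matches the modelled one. Many excitatory shaft synapses belong to interneurons, so the pooled fraction would not describe pyramidal cells alone. You want the proportion for the layer at this age, however, and that is what random sampling of its neuropil estimates.

I would go ahead as planned and enter the measured proportion, with its confidence interval across animals. I am fairly confident that the risk of preparation materially shifting it is small, chiefly because immediate fixation leaves so little time for remodelling.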